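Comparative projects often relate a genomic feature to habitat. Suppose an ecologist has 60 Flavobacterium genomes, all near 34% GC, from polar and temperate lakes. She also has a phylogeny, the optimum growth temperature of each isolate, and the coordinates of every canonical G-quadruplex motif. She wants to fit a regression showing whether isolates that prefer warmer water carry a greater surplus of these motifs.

Most analysts would first score each genome against a dinucleotide shuffle of its whole sequence and regress that score on temperature. However, low-GC genomes often contain G-rich tracts spanning a kilobase or more, which yield disproportionately many motifs by accident. Global shuffling destroys the tracts, so their motifs register as surplus. A temperature trend could then reflect nothing more than differences in patchiness, and adding overall GC as a covariate would not repair it.

The response variable needs a local expectation. Divide each contig into 1-kb segments, permute each while conserving dinucleotides, and join them in their original order. Count motifs on both strands of about 1,000 such replicates, and calculate log2((observed + 0.5)/(replicate mean + 0.5)). Use this score in the phylogenetic regression.

Then refit with the global scores. A slope found only with those scores points to regional composition and does not support a trend specific to motifs. The best segment length is unsettled, so refit with 200-bp segments too, allowing that such short segments can swallow some true excess.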